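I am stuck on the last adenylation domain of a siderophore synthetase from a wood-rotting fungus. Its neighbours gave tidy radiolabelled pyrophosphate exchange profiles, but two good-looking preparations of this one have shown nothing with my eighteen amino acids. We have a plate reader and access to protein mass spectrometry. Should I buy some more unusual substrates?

Try the same eighteen by hydroxylamine trapping first. Your domain may adenylate well without performing the reverse step that exchange detects.

Incubate 10 µM protein overnight at 30 °C and pH 8 with each substrate, ATP, magnesium and 150 mM hydroxylamine. Develop with acidified ferric chloride, clarify, and compare absorbance at 540 nm with enzyme-free and substrate-free controls. Test candidates that are already hydroxamates by mass spectrometry, because they bind iron themselves.

Then check the winner's loading onto the phosphopantetheinylated module by intact mass. Keep substrate and ATP near two equivalents, or several residues may accumulate and obscure single loading.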